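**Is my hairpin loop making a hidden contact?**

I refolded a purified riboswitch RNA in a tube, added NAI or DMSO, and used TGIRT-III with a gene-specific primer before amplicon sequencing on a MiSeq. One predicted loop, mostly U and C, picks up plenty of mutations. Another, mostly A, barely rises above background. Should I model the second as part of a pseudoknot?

**Best answer:** That signal alone does not justify it. Adenine is usually a strong SHAPE responder, but with NAI and TGIRT-III it can show the smallest mutation increase, so your loop may be open. This rests on limited evidence, so check your own setup. Probe rRNA of known structure identically, and compare treated-minus-control rates for each base at accessible, unpaired positions before normalizing. If adenines lag there too, suspect the readout. Then judge the proposed contact by the C, G and U residues in the loop and its supposed partner.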